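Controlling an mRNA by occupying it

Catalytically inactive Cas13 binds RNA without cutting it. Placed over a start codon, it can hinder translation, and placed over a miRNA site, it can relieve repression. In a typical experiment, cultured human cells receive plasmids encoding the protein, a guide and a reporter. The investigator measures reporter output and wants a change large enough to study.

Both protein and guide must reach the cytoplasm. Conventional U6 guides are mainly nuclear, so even export-tagged Cas13b may block poorly or not at all.

A U1 cassette yields capped, exported guides that make the same protein more effective. Behind the human U1 promoter, begin with adenosine and substitute the guide for the whole snRNA body. Exclude stem-loop 4 and the Sm site, which directs re-import, but preserve the native downstream region and 3′ box.

Evidence comes chiefly from transient reporter assays, so verify the benefit against U6 using matched spacers and non-targeting controls.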